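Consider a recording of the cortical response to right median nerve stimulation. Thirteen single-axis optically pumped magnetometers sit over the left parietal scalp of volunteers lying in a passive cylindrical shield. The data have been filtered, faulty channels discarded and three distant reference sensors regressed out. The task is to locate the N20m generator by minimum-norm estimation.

Provisionally add first-order homogeneous field correction. Stack the sensors' unit orientations as rows of N, then multiply both data and lead field by M = I − N pinv(N). Sensor amplitudes may halve, which makes skipping this step tempting. However, interference surviving regression can shrink much more, improving localisation.

Analyse identical trials with and without correction, calculating SNR = |peak mean − baseline mean| / baseline standard deviation at sensors and sources. Retain the correction if SNR rises across volunteers and the maximum lies near the central sulcus. Supporting evidence is limited, so always make this comparison.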